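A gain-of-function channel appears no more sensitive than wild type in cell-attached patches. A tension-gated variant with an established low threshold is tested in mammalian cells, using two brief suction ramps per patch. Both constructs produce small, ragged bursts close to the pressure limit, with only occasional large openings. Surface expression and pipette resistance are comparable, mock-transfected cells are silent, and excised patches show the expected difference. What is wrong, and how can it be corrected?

Two brief ramps are most likely too few. The ragged bursts are partial responses, which are common in early cycles and can have nearly the same threshold in both constructs, probably because the cortical cytoskeleton initially bears much of the load. Silent mock patches and the expected difference after excision indicate that the variant itself is fine.

There are three useful corrections:

- Condition the patch with repeated suction. Start with about ten ramps lasting several seconds each, 10 to 20 seconds apart, continuing through the bursts but staying below rupture pressure. This is also the quickest test, as bursts often give way to full responses (larger, less noisy and closing sharply on release), at lower pressure in the variant. Repetition may not suit a channel that inactivates.
- If that fails, weaken the cortex with 1 to 5 µM latrunculin A for about 30 minutes, alongside a vehicle control, or record from blebs.
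- If only intrinsic sensitivity matters, use excised patches, which already work.

Give both constructs and mock cells identical conditioning. Classify sweeps by waveform, blind to construct and pressure, and reject those whose baseline fails to recover. Compare full-response thresholds once they are stable over three ramps, with cells as replicates, and check them against the excised values. Report patches that never convert separately, since assigning them their burst threshold or the pressure limit compresses the difference.

Keep the first-ramp responses as a separate result, because they may better reflect how the channel will behave in an undisturbed cell.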